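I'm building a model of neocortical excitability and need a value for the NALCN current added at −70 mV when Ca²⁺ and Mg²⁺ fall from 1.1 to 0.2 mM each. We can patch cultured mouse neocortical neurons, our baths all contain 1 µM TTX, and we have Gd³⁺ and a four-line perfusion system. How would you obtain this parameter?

Many people would warn you about shifted sodium channel gating, but your TTX deals with that. The harder problem is that you will be isolating a component pharmacologically. When a drug reaches two processes that both shape the readout, subtraction returns their sum. S0859, used to inhibit bicarbonate transporters, can also shut down GABA-A receptors, so a supposed transporter effect on neuronal activity may really be lost inhibition.

With Gd³⁺ in your neurons, the other casualty is probably a voltage-dependent outward current that appears in low divalents, though the evidence for it is indirect. It opposes NALCN near rest, so a subtraction there could give your model far too little sodium leak.

Instead, step for 50 ms from −70 mV to voltages between −100 and −50 mV, in 10 mV increments, with leak subtraction off. Average the last 5 ms. Calculate low-divalent minus normal current, then subtract the same quantity measured in 10 µM Gd³⁺. Contamination appears minimal at −100 mV, so check that conductance plateaus there, and multiply that current by 70/100, taking reversal as 0 mV.

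Run your model with values on both sides of this estimate. Other Gd³⁺-sensitive current could inflate it, but it is no upper limit. The scaling treats NALCN as ohmic, and a loss of conductance with hyperpolarization, as occurs in cell lines, could leave it nearly threefold too low.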